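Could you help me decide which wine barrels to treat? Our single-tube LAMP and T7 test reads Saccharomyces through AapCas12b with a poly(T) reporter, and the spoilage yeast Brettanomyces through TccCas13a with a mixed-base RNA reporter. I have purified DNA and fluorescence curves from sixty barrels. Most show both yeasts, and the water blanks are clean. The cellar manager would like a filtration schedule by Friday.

Before scheduling filtration, put abundant Saccharomyces-only DNA through the full reaction and compare its RNA channel with a blank. Activated AapCas12b can cleave your RNA reporter, making ordinary wine yeast look like spoilage while blanks stay clean. This happens in some setups but not others.

If that channel remains flat, schedule from your existing calls. If it rises, move Brettanomyces detection to HheCas13a with poly(U), which AapCas12b leaves intact, and keep TccCas13a only for an internal control. Screen primers and guides to confirm HheCas13a works in one pot, repeat the Saccharomyces-only check, and retest the barrels before treating any.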